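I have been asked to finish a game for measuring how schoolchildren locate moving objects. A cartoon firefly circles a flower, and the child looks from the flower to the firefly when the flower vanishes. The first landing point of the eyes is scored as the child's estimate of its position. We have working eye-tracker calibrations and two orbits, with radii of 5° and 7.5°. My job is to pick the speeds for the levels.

Most people would first raise the speed until children lose track of the firefly. But saccades undershoot considerably while tracking is still easy, so I could end up scoring motor error as misperception.

Instead I will require saccades to cover 85% of the radius, which suggests about 20°/s along the orbit. Using 20/(2πR), my levels end near 0.64 rev/s on the small circle and 0.42 on the large one.

That rule rests on sparse adult evidence. I will check children's amplitudes below and above both limits, counting the short saccades too.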